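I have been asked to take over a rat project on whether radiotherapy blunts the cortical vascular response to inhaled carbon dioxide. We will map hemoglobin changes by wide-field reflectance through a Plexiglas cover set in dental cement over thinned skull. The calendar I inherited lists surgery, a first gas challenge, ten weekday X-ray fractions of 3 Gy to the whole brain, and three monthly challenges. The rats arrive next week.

Following the cover through that calendar, I see that it sits in the field for all 30 Gy. Such a course can spoil the optical quality of an assembled Plexiglas and cement window, however well plain acrylic tolerates radiation. Stray light and blur would shrink my fractional reflectance changes, and I would call that sluggish vessels.

Could the controls rescue me? The first challenge would be seen through an undamaged cover, and so would every sham recording. Only the treated rats would have the artifact, exactly when I expect injury. I need to move surgery after irradiation and give up the first challenge.

I will start by randomizing age-matched rats to X-rays or anesthesia alone. They will go through all ten sessions without implants, and the last session will be day 0. Around days 7–14, when skin and weight allow, I will fit covers in both groups. That gap is unvalidated, so the animals' condition will decide it. After recovery they get a week of restraint training, followed by gas challenges near days 28, 56, and 84.

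At each visit I will save raw reflectance and a measure of vessel sharpness, with lamp and camera settings held constant. My result will be the difference in carbon dioxide response between cohorts at that visit. The controls must attend all three, or age of rat and cover will creep into the difference. If signals fall uniformly and the vessels look soft, I will investigate the optics first.

The concern comes from limited experience in mice, and I do not know its size or dose threshold. Still, I would be exposing the same materials. If the team insists on a baseline for each rat, we first need to demonstrate that irradiated and sham covers remain optically alike on living animals for the full three months.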